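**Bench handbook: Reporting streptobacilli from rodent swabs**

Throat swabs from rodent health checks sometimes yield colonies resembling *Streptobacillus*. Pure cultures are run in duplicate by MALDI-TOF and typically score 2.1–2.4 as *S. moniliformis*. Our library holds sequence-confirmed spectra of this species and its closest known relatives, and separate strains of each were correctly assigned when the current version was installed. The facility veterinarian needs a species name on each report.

A high score establishes only the genus when close relatives are missing from a library. A sister species can then exceed 2.0, and even pass diagnostic PCRs, while distant relatives score poorly. Our library contains the closest relatives and distinguishes them, so the ordinary reporting procedure applies.

1. Confirm that the run used the current validated library, including our added entries. Those entries allow a related species to find its own match.

2. Check the calibration, positive control and blank. A suitable library cannot compensate for mass drift or a contaminated target.

3. Verify that the culture was pure and was grown and prepared by the standard procedure. Medium, age and extraction affect the peaks, and the validation covers only our usual conditions.

4. Read the ranked matches for both spots. Accept the identification when both give the same species at 2.0 or above, clearly ahead of other species. That lead is meaningful because the plausible alternatives were in the comparison.

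5. Report the species, with the scores and library version, so that the call can be traced. Do not order PCR or sequencing for a clear result, since the validation has already addressed confusion with close relatives.

6. Repeat low, tied or discordant results from a fresh subculture, because poor preparation is a common cause. If the ambiguity persists, withhold the species name and request a *groEL*, *recA* and *gyrB* tree with type strains. Biochemical cards do not separate these species reliably.

7. After any library or instrument change, rerun confirmed strains of *S. moniliformis* and its nearest relative, and inspect both the scores and the dendrogram. Findings elsewhere are mixed, so our reporting depends on checking the separation here.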